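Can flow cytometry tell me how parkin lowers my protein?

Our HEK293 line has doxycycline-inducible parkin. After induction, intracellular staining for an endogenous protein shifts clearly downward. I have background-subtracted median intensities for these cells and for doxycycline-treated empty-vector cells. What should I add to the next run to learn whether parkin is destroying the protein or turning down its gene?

Best answer: Most people would first add a Cys431 mutant and take restored staining as proof of degradation. That mutation can also remove repression, however, so the fluorescence could recover either way.

Add catalytically intact parkin with an N-terminal nuclear export signal (NES). An ordinary cytometer cannot see localization, so verify nuclear depletion by microscopy and fractionation. The fusion may be scarce, so adjust doxycycline until wild type (WT) matches it.

Using your medians, with EV for empty vector, compute R = (EV − NES)/(EV − WT). Near zero favors repression. Around one or higher means cytoplasmic action suffices, although WT may repress too. In between, consider mixed control or incomplete export.

Save cells from every condition for RT-qPCR. Any transcript drop caused by WT should vanish with the fusion. This check matters because the approach has had little testing, and your inducible system may behave differently.

Follow up with promoter occupancy and reporter assays, or with binding and half-life assays. Tags can disturb ligase activity, and export would also block any degradation that occurs in the nucleus.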